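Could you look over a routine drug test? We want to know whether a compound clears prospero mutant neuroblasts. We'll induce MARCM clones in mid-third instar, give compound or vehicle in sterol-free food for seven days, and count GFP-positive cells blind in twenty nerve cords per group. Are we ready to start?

You would be judging clearance by the absence of something that cells must actively produce. Cells that merely shut down can pass that test too. With fluorescent viruses that kill cultured cells, for instance, advanced infections lose their glow and get scored as uninfected. Here, a compound that only deepened arrest might be credited with removing tumors.

Even untreated, late-induced prospero neuroblasts become quiescent-like over that week, and many lose GFP while staying Miranda-positive. So change the readout first. Stain for Miranda, count all cells in supernumerary clusters, and add a day-three sample. Measure the GFP-positive fraction in each arm, as the drug may alter it. If treatment lowers the Miranda count, follow up with death and differentiation assays.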